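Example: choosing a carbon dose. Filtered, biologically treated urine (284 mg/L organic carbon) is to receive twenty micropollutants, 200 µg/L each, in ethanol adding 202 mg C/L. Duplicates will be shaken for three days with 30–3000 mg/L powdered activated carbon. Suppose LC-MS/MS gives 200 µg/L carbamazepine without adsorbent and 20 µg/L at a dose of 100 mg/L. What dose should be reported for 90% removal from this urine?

The removal is (200 − 20)/200 = 90%, corresponding to a loading of 180 µg on 100 mg of adsorbent, or 1.8 mg/g.

The spike raises the organic carbon from 284 to 486 mg/L, so we should consider whether ethanol occupies sites and inflates the dose required. Competition depends on affinity as well as concentration. Ethanol is small, fully miscible with water and very weakly adsorbed, whereas carbamazepine is a fairly hydrophobic aromatic compound that binds strongly and readily displaces it. The added ethanol amounts to about 390 mg/L, or 0.05% by volume, which is also far too little to change carbamazepine's solubility appreciably. The important competitors are the urine's own organic compounds, and these belong in the test. No correction for ethanol is needed.

The target was met at a tested dose, so no interpolation is needed either. Report **100 mg/L of powdered activated carbon for 90% carbamazepine removal** from this urine with three days of contact.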